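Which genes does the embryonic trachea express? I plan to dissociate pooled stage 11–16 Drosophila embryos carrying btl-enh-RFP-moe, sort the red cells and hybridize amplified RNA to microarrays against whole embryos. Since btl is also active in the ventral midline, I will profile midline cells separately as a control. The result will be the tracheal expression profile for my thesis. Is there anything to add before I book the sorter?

**Best answer:** Add a pilot sort, because this design yields a mixture. Expect trachealess to rise only about twofold over whole embryos, with plenty of transcripts from outside both trachea and midline. Your midline control cannot account for those.

The reporter is also detectable in amnioserosa, lateral ectoderm and endoderm. The sorter may be collecting those cells, or it may be carrying over unlabelled or autofluorescent ones.

Set the gate with reporter-free cells and run a few small replicate sorts. Compare sorted and unsorted cells by qPCR for markers specific to trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm, all readily detectable before sorting. This tells you whether the sample is impure, though not why.

The sort passes if tracheal markers rise strongly and everything else except midline nearly vanishes. Otherwise, try a more tracheal-specific label, tighten the gate and exclude clumps. How much purity that buys is unknown, so repeat the pilot. Order the arrays once a label and gate pass, and keep your midline control for that run.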